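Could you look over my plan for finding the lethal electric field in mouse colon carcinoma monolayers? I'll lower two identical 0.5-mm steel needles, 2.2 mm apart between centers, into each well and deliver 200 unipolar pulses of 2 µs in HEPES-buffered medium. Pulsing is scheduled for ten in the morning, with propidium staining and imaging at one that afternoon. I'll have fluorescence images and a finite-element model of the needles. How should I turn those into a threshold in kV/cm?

Your matched needles suit this experiment. A thin cathode becomes a concern with lethal trains of unipolar pulses lasting 100 µs or longer, when it gives off gas that the field model omits. Yours last 2 µs, well within the range of 10 µs or less where bubble-free pulsing with 0.5-mm needles is fine. Your schedule also works, since stained lesions in these cultures are largest at 2–4 hours and you will image at three.

Use ordinary border matching:

1. Solve your model with 1 V between the needles, using their actual diameter and spacing. This gives the field per applied volt throughout the cell layer.
2. Use a few pilot wells to choose two voltages that leave a clear border roughly 0.3–1 mm from a needle. That range is practical, though other choices may serve equally well.
3. Treat separate replicate wells at each voltage. Lower the needles into some additional wells without pulsing, so that you can recognize mechanical damage.
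4. Stain with 75 µM propidium three hours after each well's exposure, and image with constant settings.
5. Measure from each needle's center to the edge of the stained region, at right angles to the line joining the needles. With identical electrodes and no gas, both sides are usable.
6. Look up the modeled field at each border and multiply by the applied voltage. If the model reports V/cm, divide by 1,000 to get kV/cm.
7. Average the readings within each well, then report the mean and spread across wells, along with pulse duration, count, repetition rate and staining time.

Gas formation and lesion timing vary between laboratories, so glance at the needles during your strongest pilot train and keep a few replicate wells for a next-day comparison. Neither calls for a redesign. Go ahead with the two 0.5-mm needles, and measure at both.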